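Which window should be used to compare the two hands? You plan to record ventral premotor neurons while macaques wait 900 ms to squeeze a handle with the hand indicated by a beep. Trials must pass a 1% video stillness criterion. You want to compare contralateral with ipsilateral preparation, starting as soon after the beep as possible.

An early difference labeled as preparation could actually reflect movement. Accepted trials can hold tiny motions that identify the hand, although the known cases amount to one monkey.

Before choosing a window, save continuous motion with a pre-beep reference. Decode the hand across cue and delay in each animal, using a cross-validated linear classifier. If shuffled labels do equally well, keep the early window. If real labels reliably win, compare firing in motion-matched trials and same-sized random subsets. Set aside tuning that only matching abolishes, and retain persistent tuning as possibly reflecting cue or selection.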